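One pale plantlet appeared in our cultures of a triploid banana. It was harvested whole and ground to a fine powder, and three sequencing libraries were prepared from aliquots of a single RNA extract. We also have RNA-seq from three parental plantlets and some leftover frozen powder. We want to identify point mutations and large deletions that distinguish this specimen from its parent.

Pooling and agreement filters can hide deletions when replicates are different plantlets or organs, which may contain different cell lineages. Here, all three libraries come from one extract and represent the same cells. Their differences are technical, so we will combine them as usual.

After routine library checks, we will sum their allele counts at sites heterozygous in every parental replicate, using parental depth above 10 and more than five reads per allele. We will plot the pooled fractions along chromosomes and seek complete or partial allele loss across neighboring genes, judged against variation among the parental samples. Remaining heterozygous sites near 1/2 will support loss of one copy.

Point mutations must appear in all three libraries, given adequate coverage, and be absent from the parent. Well-covered calls confined to one library will be discarded as probable artifacts.

DNA from the leftover powder will be used to verify candidates by sequencing and to measure copy number by digital PCR. The conclusions will apply to this specimen's expressed regions and will not establish why it was pale.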